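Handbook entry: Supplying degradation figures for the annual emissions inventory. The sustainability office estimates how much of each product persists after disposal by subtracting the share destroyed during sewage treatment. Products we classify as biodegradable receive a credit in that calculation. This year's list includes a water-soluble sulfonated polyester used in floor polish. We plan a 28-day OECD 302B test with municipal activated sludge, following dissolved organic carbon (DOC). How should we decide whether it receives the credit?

1. Measure oxygen uptake and DOC in the same set of bottles. A polyester of this kind can pass the 3-hour adsorption check and lose over 70% of its DOC while only about a third biodegrades. A credit based on DOC would then understate what persists.
2. Use sealed pressure-sensor bottles with NaOH traps and about 100 mg/L washed sludge solids, at 2.5–4 mg solids per mg DOC. Low solids keep background respiration down.
3. Leave headspace oxygen for the polymer plus 1–1.3 mg per mg solids, because a shortage would mimic poor degradation.
4. Incubate duplicates, blanks, a reference and toxicity controls in darkness at 22–25 °C for 28 days. The controls show whether the sludge works.
5. Divide blank-corrected oxygen uptake by theoretical oxygen demand. Unlike DOC loss, this measures oxidation.
6. Classify the polyester as biodegradable only if uptake reaches 60%. Below that, with adequate oxygen, withhold the credit and enter the excess DOC loss as removal without demonstrated mineralization.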